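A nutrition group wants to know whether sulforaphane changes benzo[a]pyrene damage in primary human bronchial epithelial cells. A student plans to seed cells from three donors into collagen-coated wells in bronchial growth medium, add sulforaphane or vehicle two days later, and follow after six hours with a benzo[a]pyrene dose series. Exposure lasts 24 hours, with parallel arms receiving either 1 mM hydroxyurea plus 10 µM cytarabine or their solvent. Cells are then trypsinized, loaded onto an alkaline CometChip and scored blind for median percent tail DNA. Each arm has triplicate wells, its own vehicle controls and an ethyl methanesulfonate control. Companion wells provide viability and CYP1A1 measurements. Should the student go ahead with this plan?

Benzo[a]pyrene must be metabolically activated, and its bulky adducts produce little comet signal because repair incisions are quickly sealed. A blank result from either cause would be the obvious risk. However, bronchial epithelial cells generally have inducible CYP1A1, 24 hours allows induction and adduct formation, and the companion wells will flag a poorly responding donor. Hydroxyurea and cytarabine hold the repair gaps open so that they accumulate as detectable breaks.

Too much signal could also hide an effect. If activation, repair incision or tail DNA reached its ceiling, different adduct burdens would look alike, and a high dose could overwhelm any detoxification that sulforaphane induces. That would undermine a single-dose experiment, but the dose series should show where the response is still rising. Six hours of pretreatment is short for full enzyme induction, although induction can continue while benzo[a]pyrene metabolism is itself getting started.

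The inhibitors will also stall replication in dividing cells, and how much background this will cause in these donors is uncertain. Each arm's vehicle controls measure that directly, while viability readings guard against mistaking toxicity for genotoxicity. Ethyl methanesulfonate confirms that the chip detects damage, and a benzo[a]pyrene response enhanced by the inhibitors would show that trapping worked. Fewer trapped breaks could in principle reflect slower incision as well as fewer adducts, but that is a question of mechanism to pursue if an effect appears. Three donors are reasonable for finding a large, consistent change in either direction.

The student should go ahead with the plan as written.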